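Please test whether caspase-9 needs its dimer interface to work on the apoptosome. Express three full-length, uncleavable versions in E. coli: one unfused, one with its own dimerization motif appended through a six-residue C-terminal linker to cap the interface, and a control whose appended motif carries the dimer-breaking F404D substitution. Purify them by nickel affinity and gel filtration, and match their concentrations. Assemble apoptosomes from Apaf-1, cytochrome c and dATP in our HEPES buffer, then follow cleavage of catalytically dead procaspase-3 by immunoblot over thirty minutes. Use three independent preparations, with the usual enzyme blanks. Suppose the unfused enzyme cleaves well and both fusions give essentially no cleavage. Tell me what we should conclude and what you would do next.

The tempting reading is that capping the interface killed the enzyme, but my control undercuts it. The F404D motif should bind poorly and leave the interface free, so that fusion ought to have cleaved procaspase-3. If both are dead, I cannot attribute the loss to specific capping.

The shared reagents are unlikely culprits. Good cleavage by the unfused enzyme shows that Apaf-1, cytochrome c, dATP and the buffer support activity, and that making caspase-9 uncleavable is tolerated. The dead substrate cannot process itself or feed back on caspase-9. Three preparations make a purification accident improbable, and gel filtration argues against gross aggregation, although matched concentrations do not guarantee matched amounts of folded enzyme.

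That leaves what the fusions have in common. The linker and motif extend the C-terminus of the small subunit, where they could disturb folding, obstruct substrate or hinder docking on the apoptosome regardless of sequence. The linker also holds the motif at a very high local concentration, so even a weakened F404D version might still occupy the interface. Does the evidence that F404D breaks a dimer actually show that it makes this tail inert? In a mutant homodimer, both partners are damaged and free to diffuse apart. Here only the tail is damaged, and it is tied beside an intact site. For illustration, a tail at an effective 10 mM would still cap about 90% of the enzyme with a dissociation constant as weak as 1 mM. My control could simply be a second cap.

I would conclude that the result neither establishes a fusion artifact nor excludes specific capping. Next I would scramble the appended motif, keeping its composition and linker while moving the contact residues out of register. I would compare it with the other three proteins at equal concentrations, in the same uncleavable background, apoptosomes and buffer. Activity matching the unfused enzyme would support a need for the interface, without identifying its partner. If the scramble also inhibits, I would test a second scramble and the linker alone before blaming the fusion.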